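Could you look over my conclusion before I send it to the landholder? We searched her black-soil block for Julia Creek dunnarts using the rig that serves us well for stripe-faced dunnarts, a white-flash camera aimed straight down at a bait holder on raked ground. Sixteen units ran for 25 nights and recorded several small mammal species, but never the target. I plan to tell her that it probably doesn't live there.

Tell her the question is still open. Neither success with relatives nor pictures of other mammals show that this dunnart approaches your rig. Expect about a tenth of the nightly detections that box traps would give.

Use its own rate on occupied ground, roughly p = 0.0005 per camera-night. Your chance of finding residents was 1 − (1 − p)^400, or about 18%. Give her that number and arrange box trapping.

Other researchers report mixed results, so test the rate by alternating your cameras with traps at a known population.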